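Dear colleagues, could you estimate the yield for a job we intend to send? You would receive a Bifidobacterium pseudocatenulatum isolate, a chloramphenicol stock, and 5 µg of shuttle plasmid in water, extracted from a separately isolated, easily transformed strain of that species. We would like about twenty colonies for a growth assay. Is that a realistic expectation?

We can't predict it, because the DNA will carry one strain's stamp into another's territory. Barriers to foreign DNA are specific to each strain. The wrong stamp may satisfy none of them, and probably triggers some that unstamped DNA would escape.

Your donor's methylation may thus give the isolate's restriction enzymes more to cut. Any forecast based on the donor's own easy transformation could be much too high, and you might receive empty plates.

Please don't assume an outcome somewhere between unprotected and fully protected, since plasmid from another strain can fall below unmethylated plasmid. As this donor is not a derivative of the isolate or a confirmed match, send DNA purified from dam⁻ dcm⁻ E. coli. We will try 1 µg per pulse in triplicate, with a no-DNA control, and base our estimate on those counts.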